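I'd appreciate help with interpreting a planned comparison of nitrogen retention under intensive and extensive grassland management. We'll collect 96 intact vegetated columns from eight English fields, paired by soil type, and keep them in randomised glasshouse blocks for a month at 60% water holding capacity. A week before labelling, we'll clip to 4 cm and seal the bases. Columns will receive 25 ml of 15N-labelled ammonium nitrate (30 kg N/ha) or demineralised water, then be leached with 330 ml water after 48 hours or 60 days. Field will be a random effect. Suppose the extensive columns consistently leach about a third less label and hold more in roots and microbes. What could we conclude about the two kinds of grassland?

Picture a microbe in one of your columns. Coring disturbs the edges, but in the interior it keeps its pores, its neighbours and the living roots that feed it. Over the next month it is warmer and more evenly watered than outdoors, so it works faster, and leftover fertiliser dwindles. Could that erase its management history? Root mass, organic matter, plant composition and fungal networks reflect years of management, and would have to converge or swap rank within one to three months. In intact turf that is unlikely, although absolute rates will shift. Clipping briefly changes its carbon supply, but the plants have a week to recover, and at 60% water holding capacity a sealed base should leave it adequately aerated.

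Now follow the label. Ammonium sticks to exchange sites within minutes, while nitrate stays mobile. Over hours, roots and microbes take up both, so the 48-hour flush tests rapid capture, and the 60-day flush tests what is mobile after turnover. A nitrate ion could escape as gas, making low leaching look like retention, but you recover more label in roots and microbes, which is direct evidence of capture. In intensive soil it may also compete with more unlabelled nitrate for uptake. That matters for calculating gross uptake rates, but you are still correctly tracing the fate of an equal addition.

You could conclude that these extensive grasslands lose about a third less of a nitrogen pulse to leaching under common conditions, with greater root and microbial capture the likely explanation. Consistency across the four soil-matched pairs supports an association with management, although it doesn't identify which practice or organism is responsible. The one-third figure applies to this dose and flush, since annual field losses also depend on fertiliser inputs, grazing and drainage.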